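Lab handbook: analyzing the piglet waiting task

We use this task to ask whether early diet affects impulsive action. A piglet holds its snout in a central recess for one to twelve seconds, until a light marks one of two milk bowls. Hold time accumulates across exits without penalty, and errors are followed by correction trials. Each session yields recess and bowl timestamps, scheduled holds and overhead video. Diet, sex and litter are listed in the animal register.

Most people start by counting early bowl visits. That overlooks responses begun and then abandoned, which can be several times more numerous and may reveal a diet effect that bowl visits miss.

1. Label every exit before the light. A quick return without a bowl visit is a premature initiation, and an early bowl visit is a false alarm. Treat both as main outcomes. This step matters most, because dismissing initiations as fidgeting can discard most premature responses.

2. Set duration limits for flicker and disengagement blind to diet. Verify them on video, since overfiltering removes real initiations.

3. Remove correction trials, then divide each piglet's counts by its remaining trials so that animals are comparable. Allow multiple events per trial.

4. Plot both rates against scheduled hold, and separate short from long holds, because easy trials dilute effects. Choose the boundary, perhaps four seconds, before comparing diets.

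5. Model diet, hold length and their interaction, accounting for sex, litter and repeated measures, since related observations are not independent. Check for influential animals. Compare completed trials and mean reaction times to screen for learning, motivational or motor differences.

6. Report both rates. Similar false alarm rates mean only that completed responses did not detectably differ.

7. Assess attention separately through reaction-time skewness, as wrong choices and omissions may be scarce. For each piglet and hold category, use n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], where x is a reaction time, n is the trial count and s is the sample standard deviation. Make sure that high values reflect more than one trial.

This scoring requires a hold and may not transfer if exits are punished. Its support comes from rats, so inspect both rates before assuming initiations are more sensitive in pigs. Record activity independently if hyperactivity needs excluding.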